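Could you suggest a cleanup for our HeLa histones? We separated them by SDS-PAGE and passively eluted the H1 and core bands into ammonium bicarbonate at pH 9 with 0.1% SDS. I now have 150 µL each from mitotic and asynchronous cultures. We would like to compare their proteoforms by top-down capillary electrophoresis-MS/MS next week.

Passive elution delivers your histones in both detergent and base, so the spectra will reflect whatever chemistry happens during cleanup. Adding acetone, the customary choice, can cost you the H1 signal and create +98 Da ladders resembling proteoforms. Reactive acetone condensation products formed in base probably explain the ladders. Colder or shorter incubations are unreliable remedies.

Use about 25% trichloroacetic acid, which retains H1 and leaves a pellet that redissolves.

1. Drip 50 µL of 100% (w/v) acid into each eluate, invert, and leave on ice for 30 minutes.
2. Centrifuge at 10,000 × g for 10 minutes at 4 °C and discard the supernatant.
3. Rinse the acidified pellet twice with 500 µL of ice-cold acetone, respinning each time.
4. Air-dry, dissolve in water, and vacuum-dry before adding 50 mM ammonium acetate, pH 9.

The evidence is mostly qualitative, so first compare a standard's spectra before and after treatment. Budget for losing up to about half your protein overall, and correct for recovery before comparing histone families.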